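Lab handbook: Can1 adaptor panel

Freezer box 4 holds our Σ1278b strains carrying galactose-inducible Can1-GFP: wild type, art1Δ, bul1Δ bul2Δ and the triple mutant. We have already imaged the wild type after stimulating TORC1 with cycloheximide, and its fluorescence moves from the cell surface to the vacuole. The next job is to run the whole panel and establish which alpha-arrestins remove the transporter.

1. Grow the strains at pH 6.1 with 10 mM ammonium sulfate as sole nitrogen source. Proline offers lower TORC1 activity, but there cycloheximide internalises Can1 even without Art1 and Bul1/2.
2. Omit arginine, lysine and histidine, because substrates can make endocytosis appear Art1-dependent.
3. Add 3% glucose for one hour so Can1 reaches the surface, then 50 µg/mL cycloheximide for three.
4. Compare membrane-to-interior fluorescence with untreated cells. Its fall should require Bul1/2.
5. If proline is unavoidable, stimulate with ammonium instead, using ypt6Δ strains to block recycling.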